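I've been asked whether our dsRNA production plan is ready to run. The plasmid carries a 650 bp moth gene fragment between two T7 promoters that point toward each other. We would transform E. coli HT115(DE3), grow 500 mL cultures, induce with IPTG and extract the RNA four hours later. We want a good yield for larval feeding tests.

The facing promoters make me pause, since enzymes approaching on the same DNA may hinder each other. In a transcription tube, that probably explains why this arrangement gives three- to sevenfold less than outward-facing promoters with a target copy each. For that job I'd rebuild it, adding terminators and RNase T1 trimming to reduce apparent multimers.

But that ranking belongs to synthesis in vitro, and our RNA will be made in cells. Inside E. coli, facing promoters give about 1.2- to 2-fold more for targets of 400 bp and above. The outward layout wins there for short targets, such as 120 bp, with the two about level near 260 bp. I couldn't have derived that reversal from collisions, but our 650 bp fragment is comfortably on the favourable side. I'll keep the facing promoters and, before starting the cultures, make sure that terminators flank them, since those also raise yield in cells.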